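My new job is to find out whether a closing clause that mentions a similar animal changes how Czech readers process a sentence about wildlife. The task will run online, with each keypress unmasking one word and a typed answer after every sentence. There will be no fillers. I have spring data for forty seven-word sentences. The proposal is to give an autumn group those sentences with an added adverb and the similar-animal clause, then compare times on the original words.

The autumn group would differ in the similar animal, in sentence length and in testing date. In this very task, online in Czech with typed answers, readers of lengthened sentences spend around a quarter less time on the unchanged words than readers of short ones. I could therefore get a large apparent similarity effect even if the animal did nothing. The spring data cannot be my baseline.

Whether length itself is responsible is unsettled, because that gap comes from groups tested at different times. I need a pilot that varies length alone.

1. I will write long versions with an adverb and a neutral closing clause, without the similar animal, and decide how small a difference I could ignore.
2. I will randomly assign new readers to short or long versions during the same period. Both groups get forty trials, the same question types and no fillers.
3. I will analyze shared words, dropping any that end either version or come straight after an insertion. I won't subtract each reader's own baseline speed, because that would remove the group difference I am looking for.
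4. I will standardize trial number, code short as −0.5 and long as +0.5, and fit log(reading time) ~ length * trial + (1 | participant) + (1 | item), adding the random slopes the data support.
5. I will convert the length coefficient b, and both its confidence limits, to percentages with 100 × (exp(b) − 1).

If the interval excludes every difference large enough to matter, I can keep short controls and run them alongside the similar-animal condition. A small pilot will seldom be that precise, and a nonsignificant result is not enough.

If there is a gap or the interval is too wide, I will first try neutral and similar-animal sentences of equal total length, collected together under random assignment. Either way I need fresh controls, so they go into the autumn budget now.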